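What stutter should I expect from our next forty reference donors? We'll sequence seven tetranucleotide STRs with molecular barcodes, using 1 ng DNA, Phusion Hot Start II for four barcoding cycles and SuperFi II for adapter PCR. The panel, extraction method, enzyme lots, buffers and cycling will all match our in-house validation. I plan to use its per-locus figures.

Whenever an error rate is carried from one run to another, ask whether the process producing the errors is still the same. With STRs, trouble comes when a figure is transferred to a polymerase that merely sounds equivalent. Barcoding with SuperFi II in place of Phusion can double stutter, even after consensus, although both proofread and carry a DNA-binding domain. A new lot also calls for remeasurement.

That problem requires a change, however, and you are making none. Your SuperFi II is in the adapter step, just where it was during validation, and both lots match. Expect stutter within your validated range at each locus, run your usual controls, and apply the existing thresholds.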